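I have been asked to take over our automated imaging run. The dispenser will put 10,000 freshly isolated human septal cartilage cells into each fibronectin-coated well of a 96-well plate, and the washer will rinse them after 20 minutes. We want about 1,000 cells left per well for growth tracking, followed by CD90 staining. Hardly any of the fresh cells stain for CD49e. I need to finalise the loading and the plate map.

The loading assumes that one cell in ten stays, which is an articular figure. Septal cells can stick at about 55%, so I could start with 5,500 per well and reach confluence far too soon. The scarce CD49e is no reassurance, because that stain does not predict binding.

I will load 1,000 ÷ 0.55, or about 1,800 cells. At 35–70% attachment, that leaves 630–1,260. Experience differs between labs, and our washer could shift the rate, so I will image a pilot plate before and after rinsing.

I also need to rescue the rinses before they reach the waste bottle. My map will hold attached, unattached and unsorted cells at matched density and passage. I expect similar growth and widespread CD90 in all three, since culture itself raises that marker. Staining fresh cells will give me the baseline.

I should not promise better cartilage either, as no matrix advantage is established. Collagen expression and the potency of unattached cells remain disputed, so I will request alginate cultures, collagen I and II measurements, and three-lineage differentiation for each population from several donors.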